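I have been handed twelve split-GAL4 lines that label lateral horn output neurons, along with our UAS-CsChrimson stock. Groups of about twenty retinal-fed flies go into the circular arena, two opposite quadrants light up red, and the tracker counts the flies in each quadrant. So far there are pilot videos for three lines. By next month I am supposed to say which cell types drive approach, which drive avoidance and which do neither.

First I need to know what these flies would do if the light activated none of the target cells. I can't assume they would split evenly. Empty split-GAL4 flies carrying the effector can be consistently drawn to red light, even when empty conventional GAL4 flies are indifferent. If my baseline were +0.2, a line scoring exactly zero would have an effect of −0.2, and a test against zero would miss its avoidance. Neither extra replicates nor swapping quadrants would fix that.

So the crucial cross is a thirteenth one, with both enhancerless hemidrivers, ideally at the same insertion sites, crossed to the same CsChrimson stock. Plain empty GAL4 won't do, and flies without retinal are only a supplement. The evidence for this attraction is narrow and its cause is unsettled, so I have to measure its size in our arena.

1. I'll match rearing, retinal and light intensity, and alternate control groups with experimental groups every day.
2. Each group will get 30 seconds apiece of acclimation, light, rest and light in the other quadrants.
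3. I'll calculate the preference index, PI = (lit − dark) / total flies, and average the final five seconds of both light periods into one value per group.
4. For each line I'll take ΔPI = mean line PI − mean control PI. The standard error is √(s₁²/n₁ + s₂²/n₂), using each genotype's standard deviation and number of independent groups.
5. After correcting for twelve comparisons, I'll call reliably negative differences relative avoidance and reliably positive ones relative approach. "Neither" requires a confidence interval inside a margin I set now, say ±0.1. Anything else stays unresolved.

Before reporting, I'll overlay the time courses and look for baseline drift across days. Hits need another driver for the same cell type, ideally on a second rig, plus brain and nerve cord imaging for stray expression. A known effective driver will confirm that stimulation works.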